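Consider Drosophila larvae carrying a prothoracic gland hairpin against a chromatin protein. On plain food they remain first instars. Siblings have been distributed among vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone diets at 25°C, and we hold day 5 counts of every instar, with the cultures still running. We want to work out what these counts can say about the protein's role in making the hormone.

Begin with output, which depends on both substrate and enzyme activity. A hairpin leaves activity above zero, so added substrate can raise output even when it enters before the weakened steps.

Next, a molt requires sufficient hormone. A modest boost may take most animals to L2 and leave them small and stalled. Both a supply defect and a general enzyme shortage therefore predict more L2 on cholesterol than on vehicle, and that contrast cannot separate them.

Reaching L3 is more demanding. Let P, V and E be the L3 fractions on precursor, vehicle and ecdysone. The recoverable deficit is E − V, so the share recovered is R = (P − V)/(E − V). This is useful only when ecdysone rescues efficiently.

Three predictions follow. If only supply fails, cholesterol gives R near one and development completes. If a conversion limits output, R jumps once the last such step is bypassed. If many steps are weak, each later compound bypasses more of them, and R climbs gradually.

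Unequal dose, uptake or stability could also produce that climb, so test it by measuring enzyme transcripts in dissected ring glands.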